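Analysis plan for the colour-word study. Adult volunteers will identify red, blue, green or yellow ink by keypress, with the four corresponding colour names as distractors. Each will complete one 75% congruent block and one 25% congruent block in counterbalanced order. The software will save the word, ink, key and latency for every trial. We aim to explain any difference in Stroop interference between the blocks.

These latencies arise from a stream in which each word returns every few trials and can retrieve the response last made to it. With congruent proportion p, that response is needed again with probability p on congruent trials and (1 − p)/3 on incongruent trials. The gap is two thirds in one block and zero in the other. Retrieval could thus generate the whole interaction, and previous-trial covariates would miss much of it.

Before exclusions, we will link each trial to its word's latest occurrence within participant and block. We will set `match` to +0.5 when the earlier response is now required and −0.5 otherwise. First appearances will be removed, as will trials with errors on the current, previous or linked trial.

Our multilevel model will contain `cong * block_type`, with first blocks analysed separately if position moderates that term. We will add congruency sequence and `match` separately on identical trials, reporting each interaction estimate and confidence interval. Because published findings are inconsistent, we will check whether shrinkage approximates two thirds of the matching benefit. Disappearance will indicate that retrieval suffices, while a remainder could reflect either control or contingency learning.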